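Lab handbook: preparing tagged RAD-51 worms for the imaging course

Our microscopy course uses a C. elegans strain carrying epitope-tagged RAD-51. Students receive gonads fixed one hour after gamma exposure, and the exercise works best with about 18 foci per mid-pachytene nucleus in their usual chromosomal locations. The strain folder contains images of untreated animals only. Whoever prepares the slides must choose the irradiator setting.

1. Calculate a trial dose as (target foci − 5) / 0.7, here about 19 Gy. Wild-type nuclei add around 0.7 foci per Gy, reaching roughly 12 at 10 Gy and 25 at 30 Gy. Textbook break yields promise triple that gain and would leave the slides too sparse.

2. Try 0, 10, 20, 30 and 45 Gy on animals 22 to 24 hours beyond L4, fixing an hour later. This check is needed because reports from different labs are mixed and tags can alter the response.

3. Score non-apoptotic mid-pachytene nuclei in at least six gonads per dose, spanning two biological replicates. Counts depend on stage, and dying nuclei stain heavily.

4. Use deconvolved stacks with 0.2 micrometer steps, and divide track lengths by mean focus diameter, so that merged foci are included.

5. Read the dose off your curve and retest it independently, since batches vary.

6. Aim to stay at or below 30 Gy. In wild type, 60 Gy or more erases the normal concentration of foci in the outer thirds of chromosomes.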